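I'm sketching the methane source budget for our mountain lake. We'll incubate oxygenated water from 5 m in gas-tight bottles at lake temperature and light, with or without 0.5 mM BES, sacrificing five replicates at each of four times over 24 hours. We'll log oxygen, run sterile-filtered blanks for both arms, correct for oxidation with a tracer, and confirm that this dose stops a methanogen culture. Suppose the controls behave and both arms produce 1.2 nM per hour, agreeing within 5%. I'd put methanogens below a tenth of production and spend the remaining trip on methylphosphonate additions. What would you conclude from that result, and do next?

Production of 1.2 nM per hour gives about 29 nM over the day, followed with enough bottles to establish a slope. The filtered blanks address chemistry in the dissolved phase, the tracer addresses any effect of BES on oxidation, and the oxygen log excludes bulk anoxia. What does subtracting one slope from the other actually measure? It gives the net response of the whole community, which equals methanogenesis only if BES stops the methanogens and leaves other producers alone. Neither the methanogen culture nor the sterile blanks contain those other producers. If methanogens lost, say, 0.4 nM per hour while something else gained about as much, every control would still behave.

Whether such a gain is realistic cannot be decided on paper. The empirical answer is that this dose can stimulate methane production in oxygenated lake water, occasionally by more than the whole untreated rate. That knowledge is thin, the mechanism is unsettled, and it does not prove cancellation in your bottles. It does make the one-tenth ceiling unsafe, however tight the replicates.

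Report only that BES left net production unchanged, and put direct evidence ahead of methylphosphonate on the remaining trip. Collect cells from three unamended bottles at the start and three after 24 hours, and assay mcrA genes and transcripts with a known detection limit. Call methanogens minor only if a sensitive assay finds essentially none, and otherwise leave their contribution open.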